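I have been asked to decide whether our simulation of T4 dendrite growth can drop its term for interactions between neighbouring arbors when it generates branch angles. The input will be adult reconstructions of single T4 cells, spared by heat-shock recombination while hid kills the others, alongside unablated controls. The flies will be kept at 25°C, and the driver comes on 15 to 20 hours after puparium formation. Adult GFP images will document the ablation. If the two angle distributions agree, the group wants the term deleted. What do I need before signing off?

Deleting the term amounts to saying that branches formed normally with the neighbours absent. The arbors grow from about 36 to 72 hours after puparium formation, so I need evidence of absence for those hours. An empty adult medulla does not supply it. A driver with our onset leaves something like half the dendritic GFP at 72 hours and still clears nearly all of it by adulthood. If I entered zero neighbours in the model, I could discard an interaction that was operating all along.

That half is a loose estimate based on little data, so I will request measurements. We need membrane GFP expressed along with hid, and counterstained brains from ablated and control animals of equal age, sampled through growth and in adulthood. For each brain I will take mean GFP over mean neuropil stain, keeping region and depth matched. The ablated ratio over the control ratio gives the signal left at each age. I cannot treat it as a count of living neighbours, because debris can fluoresce too. I also want a LexA-driven T4 reporter to confirm loss, since our GFP is blind to cells the driver has yet to reach.

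If a lot is left, I will ask for a driver starting near puparium formation and the same series again. That should bring us to roughly a quarter at 48 hours and a seventh at 72, even though the adults will look just as depleted. Isolated survivors will be scarcer. The heat shock has to fall after the cells start to emerge and before that driver starts. We must also verify layers and input targeting, because removing T4 and T5 together can disrupt the lobula plate or prevent it from forming.

I will use reconstructions from the driver with the lowest residue that still gives sound tissue and enough cells. Matching angles can justify dropping the term only for stages when neighbours were mostly gone. If there is no such stage, the term stays.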